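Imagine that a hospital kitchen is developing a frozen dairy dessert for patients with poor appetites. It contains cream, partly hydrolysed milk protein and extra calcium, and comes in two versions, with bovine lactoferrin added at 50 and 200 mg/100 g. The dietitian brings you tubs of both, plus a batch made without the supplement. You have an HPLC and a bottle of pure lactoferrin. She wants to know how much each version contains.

You could extract, clean up on heparin and trust the standard curve. But protein left in the food, or kept off the heparin by calcium, never reaches the detector. You must measure that loss in each product.

First, spike the unsupplemented dessert at levels covering both recipes, keeping unspiked portions too. Homogenise weighed samples in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and pool. This simple buffer often performs well, although laboratories disagree sharply over partially hydrolysed formula, for reasons still untested.

Next, load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl. Separate on wide-pore C4 with water and acetonitrile, each containing 0.1% trifluoroacetic acid. Measure at 280 nm against 10–250 µg/mL standards, with r² of 0.995 or better.

Content in mg/100 g equals C × V × D / (10 × m). C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is grams of sample. Subtract the unspiked content from the spiked content, divide by the addition and multiply by 100 for percentage recovery.

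Suppose that comes out below 90%. Prepare fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, finally adjusting to pH 6.0. Urea loosens the matrix's hold while allowing heparin binding, salt curbs stray electrostatic attraction, EDTA ties up metals, and detergent probably weakens hydrophobic association. They work best together, and recovery with them declines as you approach pH 8. Below 100 mg/100 g, still consider two or three extractions.

Only one laboratory's evidence supports this mixture, so check that standards bind and spike your dessert again. Finally, tell the dietitian that you measured heparin-binding lactoferrin. Recovering a fresh spike does not show that you recovered protein denatured during pasteurisation.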